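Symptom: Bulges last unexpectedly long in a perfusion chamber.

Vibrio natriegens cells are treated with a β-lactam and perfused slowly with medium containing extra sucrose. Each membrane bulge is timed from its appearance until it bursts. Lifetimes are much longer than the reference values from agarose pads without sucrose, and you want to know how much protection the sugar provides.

Possible cause: Even gentle flow can detach bulges, which stop growing and persist. Comparing with pads credits that extra time to sucrose.

Remedy: Repeat without sucrose, keeping the chamber, flow rate, drug and medium switch identical, and use this as your baseline. Score detachment as a separate outcome whenever a gap opens or a bulge moves independently. Report each condition's detached fraction, and show lifetimes with and without those bulges, since simply discarding them also biases results. The evidence is limited and comes from E. coli, so check whether your longest-lived bulges separate and then stop enlarging.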